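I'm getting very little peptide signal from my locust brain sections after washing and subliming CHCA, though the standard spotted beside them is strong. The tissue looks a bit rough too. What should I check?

My best bet is poor extraction, because sublimation is too dry to draw peptides into the matrix, whereas a spotted standard arrives wet. Put 0.5 µL of 50% acetonitrile with 0.1% TFA on a coated section. If peptides appear, recrystallise over 5% acetic acid in a warm, sealed chamber for two to three minutes, or spray the CHCA instead.

Next, suspect the wash, which can remove small neuropeptides and roughen tissue. Compare unwashed and washed neighbours, both spotted with matrix. If unwashed wins, use just 15 seconds each in cold 70% and 95% ethanol, or skip washing.

Also spot your standard on the tissue, where a weak signal suggests suppression by salts or lipids. If sections already look holey before washing, that's probably ice damage, so dissect quickly, blot off the saline and freeze faster. If they only crack as the wash dries, and you can't skip it, try critical point drying straight from isopropanol on a spare section, which avoids the pull of surface tension.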